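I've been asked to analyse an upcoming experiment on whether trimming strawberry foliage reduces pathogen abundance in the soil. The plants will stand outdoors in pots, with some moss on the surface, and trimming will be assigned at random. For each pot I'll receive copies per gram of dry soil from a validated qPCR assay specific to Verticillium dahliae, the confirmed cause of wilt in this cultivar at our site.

Do I need to untangle whose pathogen I'm measuring? That problem arises when sequencing reads are pooled under a database's plant pathogen label. One taxon, possibly living on something else in the pot, can then drive the total.

Here the assay measures one species, and we know it attacks these strawberries. Nothing is pooled, so I have no dominant member to remove or host to look up, and the moss doesn't change that. I'll compare log copy numbers between treatments and report the difference, with its confidence interval, as trimming's effect on soil V. dahliae abundance.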